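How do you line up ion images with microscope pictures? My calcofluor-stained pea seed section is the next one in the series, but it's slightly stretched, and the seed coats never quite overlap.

I'd use landmark registration in BigWarp in Fiji, with an affine fit followed by a gentle thin-plate spline warp. Neighbouring sections stretch differently, so rotation and scaling alone rarely match the coats.

Export an ion image with clear anatomy, such as the total ion image, at its native pixel size. Make that the fixed image and move the calcofluor picture, so your measured intensities stay untouched. Place about 10 to 20 landmark pairs around the outline and inside, using the embryonic axis, the gap between the cotyledons and the hilum where visible. Avoid aligning on the ion whose location you are testing, and leave a few landmarks out of the fit to check the error. One or two MALDI pixels is a good result.

Pea seed coats often lift and shift independently, so if the cotyledons match and the coat doesn't, mask it and register it separately. Some mismatch will remain because these are different slices, and side-by-side panels are better than a forced fit.

Next time, scan the MALDI section before coating, with fiducial marks on the slide. You can also try washing off the matrix with 70% ethanol after acquisition and staining that same section, which largely removes the problem.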